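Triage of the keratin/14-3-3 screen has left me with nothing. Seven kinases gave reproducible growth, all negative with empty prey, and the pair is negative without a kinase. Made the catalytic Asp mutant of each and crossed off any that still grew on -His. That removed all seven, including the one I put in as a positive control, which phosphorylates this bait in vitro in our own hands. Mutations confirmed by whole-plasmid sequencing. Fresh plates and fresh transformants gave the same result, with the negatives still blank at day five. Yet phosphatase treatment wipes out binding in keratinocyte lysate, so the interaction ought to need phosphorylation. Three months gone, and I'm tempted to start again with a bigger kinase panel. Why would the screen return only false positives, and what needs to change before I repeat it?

I suspect your triage, so keep all seven as "phosphorylation undetermined" and hold off on a bigger panel. A kinase can both phosphorylate keratin and bridge it to 14-3-3. If bridging alone drives the reporter, removing catalysis changes nothing visible.

There are three main possibilities:

- Bridging, my first suspect. Many kinases bind 14-3-3, so a dead kinase docked on or fused to keratin could pass your controls. Check WT and mutant for prey binding by co-IP. Test kinase plus prey without keratin, which catches direct recruitment by fusions, and try trimming to the catalytic domain.
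- Residual activity saturates HIS3. Compare WT and mutant in serial dilutions on 0, 1, 5, 10 and 25 mM 3-AT, and add a catalytic Lys mutation.
- A yeast kinase phosphorylates the bait, while yours stabilises or exposes it. Blot for bait levels and reduce kinase expression.

Start with your positive control. Run bait from WT, mutant and no-kinase yeast on a Phos-tag blot, with and without phosphatase. A shift with WT alone favours bridging by the mutant, shifts with both suggest residual activity, and a shift in all three implicates yeast kinases.

Then retriage all seven in mammalian cells, co-expressing keratin with WT, mutant or empty vector and checking for comparable expression. Measure phosphostain relative to total protein on immunoprecipitated keratin, and pull-down by recombinant 14-3-3 relative to input. Advance kinases whose WT reproducibly raises both above both controls. Negatives mean "not detected", since the stain can miss one site.

Test phosphosite Ala keratin (Ser33 if it's K18) there too, as bridging could mask its effect in yeast. To show direct action, phosphorylate purified keratin with each candidate and test 14-3-3 binding.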